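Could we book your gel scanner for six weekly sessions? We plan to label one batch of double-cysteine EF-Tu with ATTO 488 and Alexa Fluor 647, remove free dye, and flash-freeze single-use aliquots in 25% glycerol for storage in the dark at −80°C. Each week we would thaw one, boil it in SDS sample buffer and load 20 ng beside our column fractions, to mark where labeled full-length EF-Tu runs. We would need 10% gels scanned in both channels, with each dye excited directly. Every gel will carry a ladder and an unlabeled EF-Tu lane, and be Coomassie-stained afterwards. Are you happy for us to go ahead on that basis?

The job of this sample is to mark a position, which asks much less of it than a binding or FRET experiment would. If I see a band near 43 kDa in both channels, could it be anything other than labeled full-length EF-Tu? Residual free dye would run near the front. A substantially clipped product would run below the unlabeled EF-Tu lane, and a disulfide-linked dimer far above it. The dyes may shift mobility slightly, but that shifted position is the one you want to mark. A mixture of singly and doubly labeled molecules could light up both channels, yet you aren't using the band to establish labeling stoichiometry.

If the band were faint or missing in week five, I would think of storage, bleaching or loading. Single-use aliquots in glycerol, kept dark at −80°C, leave little opportunity for deterioration over six weeks, and loss of native activity would be irrelevant once the protein is boiled in SDS. The usual cysteine linkages and both dyes should tolerate ordinary sample preparation well enough for a marker. Twenty nanograms is roughly half a picomole, comfortably detectable on a fluorescence scanner at any reasonable labeling efficiency. Energy transfer might dim the ATTO 488 somewhat, but denaturation generally reduces it, and direct excitation means the red signal doesn't depend on it.

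Coomassie could quench the dyes and add red background, but you are staining after scanning. The 20 ng band may be barely visible with that stain, which does no harm because the fluorescence locates it and the ladder and unlabeled lane provide the stained references. Differences in migration from week to week are also covered, since each gel carries its own marker beside the fractions, and 10% acrylamide resolves this size well.

None of this gives me a reason to ask for a trial run or a change. Yes, go ahead and book the six sessions on that basis.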